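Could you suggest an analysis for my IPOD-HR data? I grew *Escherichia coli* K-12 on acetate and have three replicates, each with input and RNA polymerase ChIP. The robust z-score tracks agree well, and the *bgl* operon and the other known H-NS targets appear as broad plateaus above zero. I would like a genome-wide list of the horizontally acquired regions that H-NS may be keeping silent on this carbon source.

Use ordinary enrichment calling. It misses silencer-bound DNA when that DNA is depleted from the interphase and scores negative, as many H-NS regions do in *Vibrio cholerae*. Your known targets score positive under your own protocol, so that problem is absent.

Smooth the scores over 256 bp and 512 bp. Seed domains where the 512 bp track's median across at least 1,024 bp exceeds the 256 bp track's 90th percentile. Extend while the median stays above threshold, stopping at zero crossings. Reproducible domains with little polymerase are your candidates.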